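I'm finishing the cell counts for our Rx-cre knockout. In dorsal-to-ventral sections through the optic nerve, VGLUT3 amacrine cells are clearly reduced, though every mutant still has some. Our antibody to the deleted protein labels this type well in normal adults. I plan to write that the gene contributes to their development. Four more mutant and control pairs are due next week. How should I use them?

Use them to look at nasal retina, because your gene could be essential. Rx-cre can spare cells outside that region, and your present plane bypasses it. Record each eye's side and mark its top before enucleation. Flatmount one per animal to see where the protein is gone, as the nasal preference is known from just one colony. Slice the other along the nasotemporal axis and give the fully deleted region its own comparison with position-matched controls. Finally, combine your antibody with VGLUT3 staining. If all survivors carry the protein, incomplete deletion explains them.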